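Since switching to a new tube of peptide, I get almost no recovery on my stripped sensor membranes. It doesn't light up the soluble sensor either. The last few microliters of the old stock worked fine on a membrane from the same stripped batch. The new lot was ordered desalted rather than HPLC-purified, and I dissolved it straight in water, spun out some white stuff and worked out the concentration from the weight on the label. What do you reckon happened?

I reckon the white stuff was most of your peptide, and the solution you kept is far weaker than you calculated. Many peptides dissolve poorly in plain water, especially when leftover TFA makes it acidic. Since the old stock works and the new one also fails with soluble sensor, your membranes and stripping are fine.

The grade probably made it worse. Desalted material still contains truncated chains, and its weight includes counterions and water, so the right peptide may be only half of what the label says. That alone would usually weaken the signal rather than abolish it. The remaining possibility is a failed synthesis or wrong sequence, so compare the order and the supplier's mass spectrum with those for the old lot.

If you still have the pellet, dissolve it in a little DMSO. Otherwise, take some fresh powder and aim for 2 to 5 mM in DMSO. Dilute it into well-buffered assay solution at pH 7.5 to 8 while mixing, keeping DMSO around 1% or less. Use DMF instead if the peptide contains cysteine or methionine, which DMSO can oxidize.

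The quickest test is to give soluble sensor the redissolved pellet, the current supernatant and buffer alone, each at a few dilutions, with any trace of old stock as a positive control. If the pellet lights it up, it was solubility. If signal appears only with much more peptide, the content is low and you can dose accordingly. Check the pH at the highest dose, because residual acid can quench fluorescence.

For the new stock, measure A280 if the peptide has tyrosine or tryptophan (1,490 and 5,500 per molar per cm each), remembering that truncated chains can absorb too. Then freeze single-use aliquots.

If fully dissolved material still does nothing, ask the supplier for LC-MS and a replacement at 95% purity or better. Order it in small preweighed vials, so one bad dissolution can't cost you the lot.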